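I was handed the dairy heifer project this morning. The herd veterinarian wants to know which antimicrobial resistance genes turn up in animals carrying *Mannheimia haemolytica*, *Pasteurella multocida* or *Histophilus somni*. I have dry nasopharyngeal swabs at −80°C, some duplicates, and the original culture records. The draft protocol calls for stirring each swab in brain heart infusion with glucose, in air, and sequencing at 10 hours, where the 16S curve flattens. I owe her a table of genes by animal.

A blank in that table will mean little unless I have covered the relevant genome, so I need to settle the harvest first. The 16S plateau only tells me that the dominant bacteria have stopped. *M. haemolytica* should be ready by then, but the other two may climb until about 14 hours. Stopping at 10 could cost me most of my *H. somni* reads. I won't write that species off for lack of CO₂ and supplements, since it can increase in aerated swab broth.

I'll incubate culture-positive and culture-negative duplicates individually, pelleting 1 mL at zero and every two hours from 8 through 16, or longer if needed. Then I'll plot each species' qPCR by culture status, because a herd-wide median could bury my few *H. somni* carriers. I'll sequence where the three positive curves are jointly highest. The evidence for 14 hours is slim, so my curves take precedence.

Beside each result I'll list coverage, calculated as assigned bases divided by genome size. Where it is low, I'll mark missing genes as inconclusive.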